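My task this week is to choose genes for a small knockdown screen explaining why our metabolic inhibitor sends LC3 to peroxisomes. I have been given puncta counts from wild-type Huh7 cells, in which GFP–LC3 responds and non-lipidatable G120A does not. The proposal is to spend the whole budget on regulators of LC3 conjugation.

That gene list assumes lipidation is required, which these counts cannot establish. Endogenous lipidated LC3 might be crowding out a mutant that could otherwise bind. Before ordering, I will test each reporter in parental cells and ATG5 knockouts verified to lack LC3-II, subtracting each combination's vehicle count from its treated count. If both reach peroxisomes in knockouts, I should screen for recruiters of unlipidated LC3. If neither does, though peroxisomes remain, the proposed list makes sense. Such masking has little evidence behind it so far, but it could misdirect our entire screen.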